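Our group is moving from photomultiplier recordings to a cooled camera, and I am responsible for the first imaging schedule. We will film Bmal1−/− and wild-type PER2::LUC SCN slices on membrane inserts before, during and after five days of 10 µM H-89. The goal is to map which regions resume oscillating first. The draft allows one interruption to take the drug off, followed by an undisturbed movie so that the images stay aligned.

A camera will not alter what the tissue needs. Mutant slices coming out of long H-89 exposure mostly restart only after their second medium replacement. With just one, I could film wild types recovering promptly and mutants doing nothing, then mistake that for regional damage. Reversible inhibition is no assurance that the coupled network will resume.

I will therefore schedule two interruptions. After a baseline week and treatment, each insert goes into a new sealed dish with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin, at 36 °C. I will image for three to seven days, repeat the replacement, and continue for a further week at minimum. Reference pictures at each move will let me realign the regions.

Wild-type and vehicle slices get matching moves, while additional mutants get fresh H-89 each time to test handling. I will date a region's recovery only from repeated, detrended peaks consistent with its baseline. Evidence for this schedule is modest, so I will analyze both movies and tally which slices restart in each.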